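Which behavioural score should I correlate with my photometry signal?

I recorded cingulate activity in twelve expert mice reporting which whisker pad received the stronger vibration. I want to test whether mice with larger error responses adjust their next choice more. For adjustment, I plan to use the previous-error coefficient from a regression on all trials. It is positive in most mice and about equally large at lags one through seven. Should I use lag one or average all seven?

An error seven trials ago carrying as much weight as the latest one suggests a persistent side bias. Mice sometimes stop attending and keep licking one spout, and in experts those spells contribute disproportionately many errors. Either score could therefore rank your mice by time spent disengaged, and could show repetition where engaged mice switch. Trimming session ends would miss spells from which they recover.

Build the score from engaged trials instead.

1. Within sessions, set win_k to the choice k trials earlier (right +1, left −1) if rewarded, and zero otherwise. Define err_k likewise for errors. For each mouse, fit seven lags in logit P(right) = session bias + vibration terms + Σ(a_k·win_k + b_k·err_k). Negative b_k means switching.

2. Plot repetition probability against the number of consecutive errors. A climb is the second warning sign.

3. Fit a GLM-HMM, which infers hidden states that each have their own logistic choice rule. Use stimulus and bias inputs and multiple starts, and choose among one to four states by held-out session likelihood. Leftward and rightward disengagement may need a state each.

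4. Label states with steep psychometric curves and few easy errors as engaged. Assign trials at a posterior above 0.8, then try other thresholds.

5. Refit the regression for engaged and disengaged trials, taking lags from the unbroken sequence. Report both beside the pooled fit, with error counts and intervals across mice.

6. Recheck both warning signs in engaged trials. Removing repetitive runs can manufacture switching, so pass simulated mice with state changes but no history effects through everything, and compare your weights with theirs.

Then correlate engaged b_1 with the photometry response to engaged errors. Those errors may be scarce, so expect noisy scores. The sign reversal has support from only one task, so never adjust the states to obtain it.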